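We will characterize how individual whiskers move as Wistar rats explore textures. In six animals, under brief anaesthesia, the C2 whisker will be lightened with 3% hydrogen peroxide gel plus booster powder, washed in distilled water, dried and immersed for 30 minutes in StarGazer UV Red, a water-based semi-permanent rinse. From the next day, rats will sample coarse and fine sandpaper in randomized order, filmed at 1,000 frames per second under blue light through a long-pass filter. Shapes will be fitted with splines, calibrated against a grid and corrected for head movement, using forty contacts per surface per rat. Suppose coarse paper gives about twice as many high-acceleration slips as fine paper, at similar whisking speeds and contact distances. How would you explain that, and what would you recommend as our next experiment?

Let's follow one slip. The whisker catches on a grain, bends as the rat keeps moving, and springs free. Its stored energy becomes motion or is lost to friction and damping. Could our label change that? Peroxide and booster oxidize keratin and can roughen the cuticle, while the rinse leaves a little dye. But there is no heavy coating, and absorbed water has overnight to leave. We might modestly shift absolute accelerations, yet the same whisker meets both papers. To manufacture a twofold difference, treatment would need a large effect specific to one surface, which is unlikely.

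Next, motion becomes an image. The filter rejects reflected blue light, so glints from the grains should contribute little. Coarse grains could hide the tip and make the spline jump, but those errors would have to supply about half our coarse-paper events. A real slip moves the visible shaft too, making it readily distinguishable from a flickering endpoint.

Finally, positions become accelerations and then counts. Millisecond frames and smoothing blunt the fastest events, and our threshold leaves small slips behind. Fine paper may produce many of those, so the exact ratio depends on the cutoff. That limits our claim to high-acceleration slips, which is what we set out to count.

We can therefore explain the result as texture-dependent stick-slip motion. Larger grains hold the whisker through greater deflections, so more releases are energetic enough to cross our threshold. Next, we should ask whether rats use that signal. We would train them to discriminate a graded series of grits while tracking slips and recording from the C2 barrel column, ideally with the other whiskers trimmed. If slips inform roughness judgments, they should evoke time-locked spikes, and trials with more large slips on the same intermediate paper should draw more coarse choices.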